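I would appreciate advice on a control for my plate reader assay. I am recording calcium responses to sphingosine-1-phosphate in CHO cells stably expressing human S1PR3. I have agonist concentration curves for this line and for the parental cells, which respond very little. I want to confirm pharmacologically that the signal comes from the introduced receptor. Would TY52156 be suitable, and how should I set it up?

Yes, TY52156 is a sensible choice. Its label becomes unreliable when it is carried into a system such as zebrafish embryos, where bath treatment appears to block S1pr1 instead. In that setting, you would first ask which fish receptor's overexpression phenotype it rescues. Your receptor is human, and the cultured cells are directly exposed to the drug. The published mammalian pharmacology applies, so you can run an ordinary inhibition experiment.

1. From your existing curve, choose an S1P concentration that gives about 80% of the maximal response.
2. Preincubate the cells for about 30 minutes with TY52156, using a dilution series from roughly 10 nM to 10 µM. Keep DMSO equal across wells.
3. Add S1P and record the calcium peak. Include vehicle, antagonist alone and parental cells.
4. Stimulate separate treated wells with ATP to check that calcium signaling in general remains intact.
5. Normalize to vehicle and fit an inhibition curve.

A concentration-dependent loss of the S1P response, with the ATP response preserved, supports signaling through S1PR3.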